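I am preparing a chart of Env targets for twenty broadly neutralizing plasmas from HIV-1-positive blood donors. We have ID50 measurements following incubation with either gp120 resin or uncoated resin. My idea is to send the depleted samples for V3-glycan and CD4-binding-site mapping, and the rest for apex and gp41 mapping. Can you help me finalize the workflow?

Titers fall after adsorption only when neutralizing antibodies stick to the recombinant monomer, and V3-glycan antibodies sometimes do not. Your split could thus lose around half of those responses and inflate the other categories.

Send all twenty for testing on pseudoviruses lacking one or two N332-supersite glycans, including both kinds because nearby glycans can compensate. Score dependence when titers consistently fall below wild type in more than three strains, preferably across subtypes, even if the resin removed nothing. Experience elsewhere is inconsistent, so count how many your original split would have missed.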